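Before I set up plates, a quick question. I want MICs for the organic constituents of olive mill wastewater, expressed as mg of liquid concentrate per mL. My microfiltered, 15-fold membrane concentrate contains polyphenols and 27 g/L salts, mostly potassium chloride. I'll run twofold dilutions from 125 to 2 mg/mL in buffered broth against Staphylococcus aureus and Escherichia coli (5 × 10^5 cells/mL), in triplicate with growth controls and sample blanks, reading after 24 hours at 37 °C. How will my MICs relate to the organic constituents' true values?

My first thought is that the salt travels with the organics, so I need to know how much reaches the wells. Taking the concentrate's density as roughly 1 g/mL, 125 mg/mL is about an eightfold dilution. That turns 27 g/L into about 3.4 g/L of added salt, or roughly 45 mM if it is all potassium chloride, and each further dilution halves it. Inhibiting E. coli takes several hundred millimolar or more, and S. aureus tolerates more still. I am about an order of magnitude short even in the top well, so I would not expect salt to cause inhibition or to shift an endpoint by a twofold step.

I also wonder about the readout, since olive polyphenols are dark and can form a haze with broth proteins. That could obscure growth at the highest concentrations, but the sample blanks address it, and a doubtful well can be plated for a count. The wastewater's acidity is similarly covered by dilution into buffered broth.

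I therefore expect your MICs to match the organic constituents' true values, in the units you have chosen, within the usual twofold resolution of the assay. They will describe the combined activity of the organic mixture per milligram of liquid concentrate, which includes its water, so comparison with pure compounds would require conversion using the measured organic or phenolic content. I would set up the plates as planned, with no desalting or salt correction, and report any endpoint outside the series as greater than 125 mg/mL or at most 2 mg/mL.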